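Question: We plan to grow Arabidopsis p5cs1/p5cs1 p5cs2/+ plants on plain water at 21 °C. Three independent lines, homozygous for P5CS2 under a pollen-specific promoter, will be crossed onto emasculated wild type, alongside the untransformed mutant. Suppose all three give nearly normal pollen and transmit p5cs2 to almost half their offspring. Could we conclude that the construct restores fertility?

Best answer: A lucky insertion site is the standard objection, but three independent lines answer it.

Your test does depend on an added gene working late in life, and one that shuts down early can make a sound rescue seem to fail. In this mutant, 35S-driven P5CS can apparently go silent around flowering. Such plants are given 100 mM NaCl twice weekly from then on, which can recover floral proline.

That trouble requires a proline supply that depends on the fading 35S construct. Yours comes from a pollen-specific driver, and the rescue you describe would itself show that it worked when needed. Against the mutant's usual transmission of under 1%, almost 50% means nearly full rescue. Keep to plain water and draw the ordinary conclusion.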